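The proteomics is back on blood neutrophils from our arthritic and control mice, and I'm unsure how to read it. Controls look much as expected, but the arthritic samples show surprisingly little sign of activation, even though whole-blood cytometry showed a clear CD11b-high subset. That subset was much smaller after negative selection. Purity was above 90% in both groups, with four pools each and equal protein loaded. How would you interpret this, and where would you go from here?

Most likely, the isolation removed your activated neutrophils and you profiled the quieter remainder. The shrinking CD11b-high subset points that way, and 90% purity says nothing about what was lost. Activated cells stick to plastic, beads and other leukocytes, so they can leave with the depleted fraction. Mouse blood neutrophils also often carry platelets, more so in arthritis, and these aggregates are probably discarded during negative selection. If you used a gradient, low-density neutrophils may also have stayed with the mononuclear cells.

The other likely contributor is that CD11b rises mainly by moving from granules to the surface, which barely changes total protein. Four pools per group could also miss modest changes in a subset. I wouldn't conclude that activation is absent.

Before more proteomics, take a few mice per group and stain whole blood, the isolate and every discarded fraction for Ly6G, CD11b, CD62L, CD41 and viability, with counting beads. CD11b-high cells in the bead fraction indicate capture, with CD41 on them implicating platelets, while an overall shortfall suggests adhesion or death.

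If they are being lost, collect into EDTA, keep everything cold and sort Ly6G-positive cells, including CD41-positive ones, into CD11b-high and remaining fractions, treating controls identically. Expect some platelet proteins to come along. Depleting platelets before bleeding can improve recovery, but I'd avoid it here because it could alter the arthritis and activation you're measuring. Ask your facility about low-input methods, as tens of thousands of cells often suffice. If the sorted subsets still look alike, phosphoflow or degranulation assays will suit the question better.

Meanwhile, check your existing data for coordinated granule protein loss, since activation can appear as a decrease.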